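**Measuring ZNF598 activity on sucrose gradients**

In human cells treated with collision-inducing anisomycin, halfmers can persist without ZNF598, so expecting them to vanish can make real inhibition look like failure. ZNF598 loss can instead show as a suppressed shift from polysomes into both 60S and 80S.

This shift depends at least partly on ZNF598. It probably reflects splitting of collided ribosomes, although repressed initiation followed by runoff could contribute. The persistent halfmers may carry stalled initiation complexes. In any system, a gradient trace cannot tell whether an mRNA's extra 40S came from initiation or splitting, so halfmers alone cannot prove ZNF598 activity.

**Procedure**

Measuring the shift distinguishes knockout from wild type where the presence of halfmers does not, at the cost of extra gradients.

1. Treat wild-type, test and ZNF598-knockout cells with 500 nM anisomycin over a time course, with untreated controls for each.
2. Spin lysates at 36,000 rpm (SW-41Ti rotor, 4°C) for 3 hours through 10–50% sucrose containing 150 mM KCl, 5 mM MgCl₂ and 100 µg/ml cycloheximide.
3. Quantify polysomes, 80S and 60S, and report halfmers separately.
4. Calculate each signal's change from untreated (Δ). Look for a smaller polysome fall and smaller 60S and 80S rises without ZNF598, but do not assume they vanish.
5. Repeat your test treatment in knockout cells. An effect that disappears requires ZNF598, though it may act upstream by changing ribosome traffic.

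If untreated profiles differ, a workable elongation assay is a 2 µM harringtonine time course followed by 7.5 µg/ml puromycin for 15 minutes.

For a single score, first check which signals clearly separate the controls. Then try averaging 100 × (Δwild type − Δtest)/(Δwild type − Δknockout) across them. This score is unvalidated and should not be assumed linear with ZNF598 activity.

**Other systems**

The pattern holds in SH-SY5Y neuroblastoma cells with permanent ZNF598 deletion. Another cell type, stalling drug or dose might change the 80S response and how much halfmer signal survives. By default, quantify all four signals and include a ZNF598-loss control.

If your conclusion hangs on one signal, first compare control and verified knockout cells, with and without anisomycin, in triplicate at a piloted time point. Drop 80S if it does not separate them. If nothing does, adjust dose and timing or use a poly(A) stalling reporter.

**When halfmers are the right readout**

Halfmers remain valid evidence of unpaired 40S subunits, as in 60S biogenesis or joining defects. Extra halfmers from a second perturbation, such as DNAJC2 depletion on top of anisomycin, can require ZNF598. Score halfmers when your knockout control shows that the difference requires ZNF598; otherwise, score whichever polysome, 60S and 80S changes separate your controls.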